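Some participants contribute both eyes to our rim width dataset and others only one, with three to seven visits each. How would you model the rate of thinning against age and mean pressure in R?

I'd fit a linear mixed model to the rim widths, with random intercepts and slopes for participants and for eyes within participants. This accommodates one or two eyes and unequal visit numbers.

1. Arrange one row per eye per visit, with time in years since that eye's baseline. Use baseline age, since current age duplicates time. Centre age and each eye's mean pressure, scaling age in decades. Time-weight the pressure if visits cluster around treatment changes.

2. Fit the model, adding centred Bruch's membrane opening area because disc size affects rim width:

   ```r
   library(lmerTest)
   fit <- lmer(
     rim ~ years * (age_c + iop_c) + bmo_c +
       (1 + years | id) + (1 + years | id:eye),
     data = d
   )
   summary(fit, ddf = "Kenward-Roger") # needs pbkrtest
   ```

3. Read `years` as the annual change at average age and pressure. The interactions answer your question: `years:age_c` is the change in rate per decade, and `years:iop_c` is the change per mmHg, with negative values meaning faster thinning. The `emtrends` function in emmeans gives rates and confidence intervals at chosen pressures.

4. If the fit is singular, which is plausible with short series, first remove the intercept and slope correlations using `||`. Then drop any slope variance estimated at zero. If very few people contribute both eyes, keep participant intercepts and slopes with just an eye intercept.

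5. Plot residuals against time and fitted values. Try splines for curvature, `nlme::lme` with `corCAR1` for serial correlation, or brms with Student t errors for outliers.

If the sample mixes healthy and glaucomatous eyes, add diagnosis and its interaction with time. Avoid using the first rim measurement as both an outcome and a covariate, as this biases the estimates. Finally, rerun the model without visits after glaucoma surgery, because a large pressure drop can thicken the rim and mask real loss.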